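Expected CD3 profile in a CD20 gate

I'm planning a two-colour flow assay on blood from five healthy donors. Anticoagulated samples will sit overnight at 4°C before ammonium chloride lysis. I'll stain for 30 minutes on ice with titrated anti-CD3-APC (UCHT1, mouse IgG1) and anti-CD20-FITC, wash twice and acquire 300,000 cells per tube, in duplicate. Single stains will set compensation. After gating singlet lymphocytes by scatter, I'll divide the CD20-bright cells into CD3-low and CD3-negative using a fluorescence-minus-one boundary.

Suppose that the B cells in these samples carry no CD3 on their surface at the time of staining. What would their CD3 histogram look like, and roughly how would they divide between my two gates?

Follow one of your B cells through the protocol. It spends the night in the cold, settled among other blood cells, and then goes through lysis and centrifugation. Prolonged contact with T cells could let it acquire some of their membrane, including CD3, which would matter when interpreting real CD3-low events in stored blood. Your supposition excludes that here, since the cell reaches staining with no surface CD3.

It then spends 30 minutes on ice with UCHT1-APC. Could the conjugate stick anyway? B cells carry the Fc receptor CD32B, and your fluorescence-minus-one tube cannot reveal such binding because it lacks the antibody. However, this receptor binds monomeric mouse IgG1 weakly, the reagent is titrated, and two washes give loosely held antibody time to leave. B cells that recognise APC itself are very rare. A substantial CD3-low population would require retained signal comparable to the width of the background peak, which is unlikely with a sound, unaggregated reagent. A slight nudge to the upper tail is more plausible.

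Finally, the cell passes the lasers, possibly with a T cell attached or alongside it. Your singlet gate removes most such events, and those remaining would have full T-cell CD3 brightness. Genuine CD20-positive T cells are generally CD20-dim, so your bright gate should largely exclude them too. With negligible FITC spillover into APC, the B cell therefore contributes essentially its own background.

You should see a single negative peak, almost superimposed on the fluorescence-minus-one histogram, without a distinct CD3-low shoulder. As a rough estimate, 98–99% or more will be CD3-negative, with a fraction of a percent up to 1–2% falling in the CD3-low gate, depending mainly on how tightly you place the boundary.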